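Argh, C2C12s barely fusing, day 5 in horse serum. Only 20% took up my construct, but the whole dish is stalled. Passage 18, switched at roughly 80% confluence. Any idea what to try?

My best bet is the cells themselves, made worse by switching a little sparse. C2C12s lose fusion capacity with passage, especially if the stock has ever grown confluent. Thaw the earliest vial you have, maintain it below about 60 to 70% confluence, and switch at 95 to 100%. Rinse with PBS, then use high-glucose DMEM with 2% horse serum, changed daily. You should see myotubes by days 3 to 4.

Next I'd suspect the delivery, since every cell sees the reagent even if only 20% express. If you transfected, reduce the lipid and DNA, use an endotoxin-free prep, change the medium after 4 to 6 hours, and let them reach confluence before switching. Third is the horse serum, which varies by lot. Borrow some that's working for someone else, and try adding insulin at about 1 µg/mL.

The construct could also be responsible. A fifth of the cells can stall a dish if your protein is secreted or induces a secreted inhibitor, so move this to the top if untreated cells are fusing well and your delivery is usually harmless.

One plate will separate most of these. Run untreated, empty vector and construct wells of your current cells beside untreated early passage cells, with both serum lots if possible. If only the young cells fuse, replace the stock. If empty vector and construct both stall while untreated cells fuse, it's the delivery. If only the construct stalls, put its conditioned medium, mixed 1:1 with fresh, on untreated cells and compare with empty vector medium. Should nothing fuse in either serum, test for mycoplasma and get new cells.

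Before discarding today's dish, stain it for myogenin and myosin heavy chain (MF20). Few positive cells means differentiation never started, whereas plenty of myosin-positive cells with single nuclei points to low density or a block in fusion itself.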